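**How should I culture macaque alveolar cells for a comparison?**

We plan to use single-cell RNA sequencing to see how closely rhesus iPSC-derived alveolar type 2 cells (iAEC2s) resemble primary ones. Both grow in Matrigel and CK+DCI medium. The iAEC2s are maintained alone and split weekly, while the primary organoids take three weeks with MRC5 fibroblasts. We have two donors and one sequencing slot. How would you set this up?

**Best answer**

Your populations have different needs and speeds. Any single protocol will sit nearer to what one of them prefers, and the other will be underrated.

Gait researchers meet this when fitting curves of how quickly similar strides diverge. One time window captures the plateau of one signal but only part of another's rise, possibly because drift along the treadmill prolongs the latter.

For you, the tempting shared settings are fibroblasts and three weeks, both chosen for the primary cells. Human iAEC2s given MRC5 lose the identity marker SFTPC within a week, and some enter a KRT17-positive transitional state. That evidence comes from one human line, so I only suspect it in macaques, but it would make your cells look less authentic than they are.

Run a one-week pilot with and without MRC5, measuring SFTPC and KRT17. If coculture lowers the first or raises the second, the concern applies. Plan on benchmarking the iAEC2s feeder-free, keeping fibroblasts for the primary cells. Start the primary organoids about 21 days before capture and the iAEC2s about seven, adjusting both dates so that they reach similar confluence together.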